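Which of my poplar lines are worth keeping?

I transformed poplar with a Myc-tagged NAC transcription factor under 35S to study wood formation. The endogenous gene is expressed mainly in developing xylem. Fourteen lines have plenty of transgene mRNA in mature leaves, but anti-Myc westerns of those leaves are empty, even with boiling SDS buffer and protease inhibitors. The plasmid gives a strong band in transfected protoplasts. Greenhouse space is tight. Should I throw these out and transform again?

Scoring those trees as nonproducers could cost you good lines. A factor transcribed throughout the plant can be destroyed by the proteasome in leaves yet accumulate where its own gene normally works. No extraction buffer restores protein lost before harvest, and the high plasmid dose in a transfection may simply outpace degradation.

Peel the bark from a spare clone and scrape off the developing xylem. Blot it beside leaf extract, both tissues from untransformed poplar, and your transfected protoplasts. If xylem gives a specific band, screen all fourteen lines there at the same stage.

To investigate the empty lanes, make leaf protoplasts from a stable line. Give half 50 µM MG132, a proteasome inhibitor, and half the same volume of DMSO, then extract at zero, two and four hours. A band that emerges only with MG132 points to proteasomal turnover.

The evidence for this tissue pattern is limited and may not extend to your NAC, so let that first blot decide what you sample.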